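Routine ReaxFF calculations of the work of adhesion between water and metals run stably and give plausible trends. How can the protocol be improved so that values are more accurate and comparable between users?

The biggest gain in accuracy comes from validating the metal/water interaction, and the biggest gain in comparability comes from everyone calculating the same quantity. I'd standardize these steps.

1. Define work of adhesion as a free energy per area. Reversibly detach the water by thermodynamic integration or a phantom wall, using 15 to 20 windows and checking both directions. Simple energy differences omit entropy, so label them separately.

2. Benchmark each parameter file against dispersion-corrected DFT for single molecules, water layers and dissociation, and report its water density and surface tension.

3. Report the charge scheme and the net charges on metal and water, both in contact and separated. EEM and QEq permit spurious transfer over any distance, which can inflate adhesion and corrupt the reference state even in stable runs. The error depends on the metal and parameters, so check that separated slabs are neutral and that any charge in contact is small and sits in the water-facing metal layer. If needed, constrain neutrality or use ACKS2, which penalizes long-range transfer, with parameters fitted for it.

4. Fix the facet, oxide and hydroxyl coverage. If water dissociates, report intact and reacted surfaces separately.

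5. Share defaults, such as a 4 nm wide cell, 3 nm of water, 300 K, a 0.25 fs step and 1e-6 charge tolerance. Count the interfaces consistently and test one larger cell.

6. Run three to five independent replicas and report confidence intervals.

7. Distribute versioned inputs, parameters and analysis scripts with one reference case that every user reproduces first.

Contact angles offer a cross-check only for partial wetting, and most clean metals wet completely, so don't calibrate against measurements made in air.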